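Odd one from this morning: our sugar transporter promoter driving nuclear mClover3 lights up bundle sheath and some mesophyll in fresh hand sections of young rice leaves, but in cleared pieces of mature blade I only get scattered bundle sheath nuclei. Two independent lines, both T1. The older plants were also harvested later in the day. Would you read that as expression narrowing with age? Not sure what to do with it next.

I wouldn't read it as narrowing yet. My first bet is the preparation, because you're comparing fresh cut faces with fixed, intact blade. In mature rice leaf, mClover3 can fade in ClearSee after a short fixation even though the tissue clears well, possibly because fixative crosses the surface poorly. Signal lost to fixation or depth would probably remove the weaker mesophyll nuclei first and leave patchy bundle sheath. A real age effect comes second, and is plausible for a sugar transporter as the leaf goes from sink to source. Time of day comes last, since mClover3 is stable enough to smooth out most of a daily rhythm.

The quickest test is to cut fresh hand sections from a young leaf and a mature blade of the same plant, at the same hour, and image them with identical settings. Do three or so plants per line, with a wild type for autofluorescence. T1 plants segregate, so comparing within a plant also removes differences in transgene dose. Fix and clear the neighbouring piece of each leaf.

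If fresh mature sections show mesophyll nuclei and a continuous sheath, the processing is responsible. Brighter signal near the cut edges of your existing pieces would point the same way. For mClover3, both scrape and fix for longer. Scrape the wet adaxial surface two or three times with a razor blade, checking that the mesophyll survives. Cut 5 mm segments into fresh 4% paraformaldehyde with 0.1% Silwet L-77 and fix under vacuum at room temperature for three hours, even if they sink sooner. Release and reapply the vacuum five times at the start, then every 15 minutes. Wash in PBS and clear for up to four weeks with regular changes. A nuclear stain such as DAPI helps, because if you can't see stained nuclei at that depth, missing green ones mean little, though it won't reveal lost mClover3. If clearing still loses signal, use fresh sections for the comparison.

If the fresh mature sections are restricted too, in both lines, age becomes the best explanation. Score the fraction of positive nuclei in each cell type across a leaf series, then check the native transcript by qPCR in morning and afternoon samples. That covers timing too, though placing the transcript in particular cells would need in situ hybridisation.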